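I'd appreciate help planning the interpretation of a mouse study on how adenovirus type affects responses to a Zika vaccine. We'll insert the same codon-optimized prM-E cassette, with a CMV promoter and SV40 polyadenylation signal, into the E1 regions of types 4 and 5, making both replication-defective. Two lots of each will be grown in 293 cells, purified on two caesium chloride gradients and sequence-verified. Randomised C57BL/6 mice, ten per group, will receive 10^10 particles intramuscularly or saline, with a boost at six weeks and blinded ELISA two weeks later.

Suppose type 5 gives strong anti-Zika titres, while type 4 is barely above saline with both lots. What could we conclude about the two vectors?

Let's start with what we've held equal: the cassette, insertion site, particle dose, route and schedule. Two sequence-verified lots make a damaged insert or a single bad preparation unlikely, so we're mainly asking how else the vectors could differ.

One possibility is that type 4 makes less antigen. Equal particles needn't give equal transduction of mouse tissue, and without replication nothing amplifies a weak start. A twofold shortfall probably wouldn't take us from strong titres to near background after a boost, but a tenfold to hundredfold one could, and that is plausible. Would it undermine the comparison, though? With the same cassette, differences in entry, expression and persistence are part of what choosing a vector means. Lower antigen supply would explain the result without invalidating it. It only becomes a problem if we claim that type 4 is less immunogenic per unit of antigen.

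We might also worry that type 4 grows less well in 293 cells, whose E1 comes from type 5, leaving both lots with many inactive particles. The gradients remove most empty capsids but don't guarantee infectivity. Again we'd need a large deficit, and poor complementation is more likely to show up as low yield than as nearly inert purified stocks. An infectious titre and an E protein blot from transduced non-complementing cells would help locate any shortfall.

So we can conclude that, at 10^10 particles on this intramuscular schedule, the type 5 vector is much better than the type 4 vector at inducing Zika-binding antibody in C57BL/6 mice, reproducibly across lots. The cause remains open, with antigen supply a reasonable candidate. We couldn't call type 4 ineffective as a vaccine, because ELISA doesn't measure T cells or protection, and the ranking needn't carry over to people, where tropism and pre-existing immunity differ.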